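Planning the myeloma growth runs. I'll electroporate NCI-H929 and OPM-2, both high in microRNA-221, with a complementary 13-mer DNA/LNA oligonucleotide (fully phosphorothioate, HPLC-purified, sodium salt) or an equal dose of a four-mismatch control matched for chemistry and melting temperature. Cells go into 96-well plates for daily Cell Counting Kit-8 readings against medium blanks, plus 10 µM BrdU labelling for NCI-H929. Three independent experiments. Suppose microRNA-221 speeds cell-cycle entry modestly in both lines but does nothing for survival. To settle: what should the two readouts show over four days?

A complementary LNA 13-mer should bind microRNA-221 tightly and relieve repression of targets such as p27, delaying entry into S phase. BrdU reports the fraction of cells making DNA during the pulse, whereas CCK-8 approximates accumulated viable cell number, so BrdU should respond first.

One concern is that microRNA-222 shares the same seed and could maintain some repression. That may limit the effect, but is unlikely to erase it when microRNA-221 is abundant and, as supposed, contributes to cycling. Dilution of the inhibitor is also a small concern: this chemistry resists nucleases, and four days allows only about two divisions. Electroporation and phosphorothioate exposure may depress early growth, but the matched control shares both burdens.

For a rough sense of scale, lengthening the doubling time from 48 to 58 hours would leave treated wells about 6% below control after one day, 11% after two and 21% after four. The time needed for p27 to accumulate would make those gaps slightly smaller.

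CCK-8 should therefore rise in both arms of both lines, with the inhibitor curves nearly overlapping the controls on day one and falling perhaps 10% to 25% behind by day four, provided readings remain in the linear range. There should be no inhibitor-specific decline below the starting signal. In NCI-H929, a short BrdU pulse should show a modestly smaller labelled fraction by about 24 to 48 hours. This is the expected pattern of slower proliferation, although neither assay independently establishes that survival is unchanged.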